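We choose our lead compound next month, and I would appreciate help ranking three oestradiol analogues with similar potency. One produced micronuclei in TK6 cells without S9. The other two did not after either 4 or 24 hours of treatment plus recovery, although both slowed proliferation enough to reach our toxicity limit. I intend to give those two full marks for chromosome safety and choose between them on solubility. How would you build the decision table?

Retest the two apparent negatives with 48 hours of exposure before awarding those marks. Oestradiol itself can pass a one-day test at cytotoxic concentrations, recovery included, and still induce micronuclei with longer treatment. Slowed cells may need more time to divide in the compound's presence, so your table could be rewarding cell cycle arrest.

After the 48 hours, wash and culture for 23 hours with cytochalasin B at 4.5 µg/mL. Repeat the shorter treatments alongside, match controls to each, and keep densities under a million cells/mL. Find the concentration giving about 50% relative population doubling afresh, using cultures without cytochalasin B, because it may fall more than tenfold.

Give each duration its own column. Enter a positive wherever micronuclei increase significantly with concentration, beyond historical limits and at acceptable toxicity. Let solubility decide only among candidates with valid negatives throughout, noting any marked arrest at washout as a remaining doubt.

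Tell the team that extending this to analogues is precautionary, since the evidence is sparse, and that these columns do not cover metabolic activation.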